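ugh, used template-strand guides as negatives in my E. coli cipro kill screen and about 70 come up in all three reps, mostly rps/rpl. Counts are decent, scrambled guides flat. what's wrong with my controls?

Your template-strand guides are probably working a little. They repress too weakly to matter for most genes, but ribosomal genes are so dosage-sensitive that even mild knockdown can slow growth enough to protect against cipro. Three agreeing replicates with flat scrambled guides points to real biology.

- Rerun the analysis with only the scrambled guides as negatives, and score the template-strand set separately as weak knockdowns. They can recover essential genes whose strong guides dropped out before treatment.
- Check whether those 70 deplete modestly in the untreated arm, which would support slow growth. For those outside translation and transcription genes, look for promoter overlap or shared seeds suggesting off-target binding.
- Reclone two or three, then measure doubling time, target mRNA and cipro killing. Use colony counts, since extra doublings in the untreated pool can make slow growers look enriched. Include a scrambled strain slowed to the same rate with a little chloramphenicol, or another translation inhibitor if that's your marker. Similar survival would suggest that slower growth and translation explain the protection.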